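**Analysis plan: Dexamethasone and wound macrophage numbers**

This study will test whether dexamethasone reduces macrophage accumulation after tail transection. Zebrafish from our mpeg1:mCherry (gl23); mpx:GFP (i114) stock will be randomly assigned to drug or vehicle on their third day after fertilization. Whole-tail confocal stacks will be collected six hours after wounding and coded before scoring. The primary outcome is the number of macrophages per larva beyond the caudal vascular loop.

**Cell definitions.** Macrophages will be defined as red-only cells (R), including those containing discrete green inclusions. Cells with both colors throughout one outline (D) will be added to green-only cells (G) as neutrophils.

**Rationale.** Because gl23 is expressed in some neutrophils, total red counts may exceed macrophage numbers by roughly a third under these conditions. Suppression of neutrophils could then be misread as suppression of macrophages.

**Scoring.** Both channels will be acquired, with thresholds and bleed-through assessed in single-transgenic siblings. Cells will be classified in individual optical sections so that overlapping cells can be separated.

**Comparisons.** The primary analysis will compare R between arms, and a secondary analysis will compare G + D. Each arm's D/(R + G + D) and relative overcount, D/R, will be reported. No preset correction will be used, since overlap estimates have limited support and are far lower for color-swapped reporters.

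**Validation.** Short recordings will check that D cells show neutrophil-like speed, roundness and straightness. Any important effect will be retested with a csf1r reporter, excluding pigment cells.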